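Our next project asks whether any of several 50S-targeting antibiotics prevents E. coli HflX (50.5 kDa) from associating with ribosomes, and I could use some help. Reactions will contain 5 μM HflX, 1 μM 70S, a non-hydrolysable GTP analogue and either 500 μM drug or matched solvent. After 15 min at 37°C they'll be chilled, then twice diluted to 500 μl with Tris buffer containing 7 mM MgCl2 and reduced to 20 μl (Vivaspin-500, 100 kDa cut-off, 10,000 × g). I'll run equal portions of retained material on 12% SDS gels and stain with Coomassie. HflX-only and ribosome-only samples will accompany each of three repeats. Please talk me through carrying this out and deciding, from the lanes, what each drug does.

A drug that prevents association will reproducibly weaken the roughly 50 kDa HflX band relative to the solvent lane. An unchanged band means no detectable inhibition, and a stronger one suggests stabilised binding.

Preincubate ribosomes with drug, add HflX and nucleotide, and incubate. Keep the washes cold and equally timed, avoid spinning dry, and mix each retentate before loading. Divide HflX intensity by that of several ribosomal protein bands, subtract the ribosome-only background, and compare with solvent across repeats. The HflX-only lane should be nearly empty.

This works because ribosomes, including any subunits split by HflX, stay above the membrane while free HflX passes through. Could ribosomes clog it and trap free protein? A 50 μl reaction would contain only about 0.1 mg, a modest load. Two 25-fold washes ideally leave 0.2% of free HflX. Even with its passage halved, only about 4% remains, or roughly 0.2 per ribosome. That background would be shared by drug and solvent samples and would not hide a substantial block.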